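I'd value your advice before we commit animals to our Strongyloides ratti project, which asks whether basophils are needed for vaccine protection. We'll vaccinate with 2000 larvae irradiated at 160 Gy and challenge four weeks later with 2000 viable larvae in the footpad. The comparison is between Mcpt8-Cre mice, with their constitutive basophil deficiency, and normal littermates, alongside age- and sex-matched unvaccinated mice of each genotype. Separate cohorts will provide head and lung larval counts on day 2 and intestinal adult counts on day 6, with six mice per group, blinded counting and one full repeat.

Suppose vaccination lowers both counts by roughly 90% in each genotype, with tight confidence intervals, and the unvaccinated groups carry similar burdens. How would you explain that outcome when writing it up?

My first thought is whether the deficient mice would still lack basophils when it matters, since helminths can raise basophil production severalfold. Mcpt8-Cre removes roughly 90% or more of these cells through Cre toxicity within the lineage, so newly made basophils meet the same fate, and there is no depleting dose to exhaust. If infection expanded both populations fivefold, I'd estimate about half the resting normal number in Cre mice against five times normal in littermates, preserving a tenfold gap. To mask a requirement, the survivors would have to escape the toxicity or do the whole job by day 2. That seems unlikely with closely matched protection, and flow cytometry at challenge would document the depletion.

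Next I wonder whether the readout bottoms out. As a rough estimate, 2000 larvae might yield a few hundred in head and lung and around a hundred adults, leaving a few tens and about ten after vaccination. Those are countable. If losing basophils cut protection from 90% to 70%, the remaining burden would triple, which tight intervals would reveal.

I also need to set the two time points side by side. A tenfold reduction by day 2 is enough to explain the tenfold reduction on day 6, so the adult counts mostly reflect earlier interception. That locates the protection without weakening the genotype comparison.

I would therefore write that basophils are dispensable for protection induced by irradiated larvae under this regimen. Because the deficiency is constitutive, this covers both priming and recall, and similar unvaccinated burdens make the percentage reductions directly comparable. I'd explain that immunity acts mainly before or during migration to the head and lungs, plausibly through antibody, eosinophils and neutrophils, although this experiment doesn't identify the effectors. I'd go ahead with the design as planned.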